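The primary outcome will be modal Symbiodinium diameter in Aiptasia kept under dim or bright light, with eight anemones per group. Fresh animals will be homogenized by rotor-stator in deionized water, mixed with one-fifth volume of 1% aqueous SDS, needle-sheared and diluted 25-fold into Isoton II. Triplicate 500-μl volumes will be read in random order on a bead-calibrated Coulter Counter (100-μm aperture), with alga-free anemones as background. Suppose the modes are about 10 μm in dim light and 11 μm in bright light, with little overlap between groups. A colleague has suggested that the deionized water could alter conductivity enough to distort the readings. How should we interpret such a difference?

The detail that matters for conductivity is the 25-fold dilution into Isoton II. A Coulter Counter sizes each cell by the resistance pulse it produces while displacing electrolyte in the aperture, so the relevant liquid is the final suspension. That will be 96% Isoton and only 4% homogenate.

Even if the homogenate contained no ions at all, conductivity would fall by only about 4%. If the whole of that change passed uncorrected into apparent volume, the error in diameter would be roughly 1.3%, because diameter scales with the cube root of volume. For these cells that is a little over 0.1 μm. The supposed difference is 1 μm, corresponding to about 33% in volume. Both groups also receive the same dilution, so any small error would shift both modes together. Pulses from 10 μm cells in a 100 μm aperture lie well above the detection limit, so a change of this size would not lose cells from the count either. The deionized water cannot account for the difference, and the preparation can stay as planned.

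We will therefore read the result as a real difference in algal size, with the typical cell from bright-light anemones about 10% wider and about a third larger in volume than the typical cell from dim-light anemones. Random reading order keeps instrument drift from tracking treatment, and the alga-free animals show how much host debris falls in the same size range.

For the analysis, we will subtract that background, average the three readings to give one modal diameter per anemone, and compare the eight animals in each group. We will report the difference with its confidence interval, giving sizes as equivalent spherical diameters. With little overlap between groups, the conclusion will be that Aiptasia kept in bright light contain larger Symbiodinium cells.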